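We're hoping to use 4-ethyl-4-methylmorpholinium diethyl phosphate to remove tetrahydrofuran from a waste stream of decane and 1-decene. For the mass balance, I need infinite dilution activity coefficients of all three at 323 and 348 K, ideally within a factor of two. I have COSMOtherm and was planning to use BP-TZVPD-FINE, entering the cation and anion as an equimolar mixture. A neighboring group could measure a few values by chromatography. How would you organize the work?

Keep FINE for tetrahydrofuran, but start decane and 1-decene at BP-SVP-AM1. In your liquid and temperature range, FINE makes decane's coefficient around ten times too large and alkene coefficients around four to six times too large. Your mass balance would then show far too little hydrocarbon dissolving. BP-SVP-AM1 is the least expensive level, yet it gets closest for hydrocarbons, erring on the low side. The intermediate BP-TZVP falls further below. For tetrahydrofuran, FINE is typically good to about 30%.

Different labs get different results here, so build a small check into the work.

First, obtain measured coefficients for two or three n-alkanes, two or three alkenes, and tetrahydrofuran with another cyclic ether such as 1,4-dioxane. Look for published values in your liquid, and ask your neighbors to fill any gaps.

Second, calculate those solutes at all three levels and at the temperatures of the measurements. Each parametrization needs its own solute and ion files. For BP-SVP-AM1, optimize the geometries with AM1 and then run BP/SVP COSMO single points, without reusing your FINE files.

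Third, deal with your equimolar mixture. It counts each ion as a component, whereas measurements normally count an ion pair as one. Halve your predicted coefficients unless the program has already made that conversion. The factor is as large as your whole tolerance and could reverse the choice of level.

Fourth, work out the root mean square of ln(predicted/measured) separately for each family at each level. Your factor of two corresponds to about 0.69. Don't judge by percentage error, which lets underestimates off lightly, or by whether the solutes come out in the right order.

Finally, take the best level for each family, staying with FINE in a tie. If its score is below about 0.69, put its predictions into the mass balance. If it is higher, have your neighbors measure that compound at both temperatures and use their values.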